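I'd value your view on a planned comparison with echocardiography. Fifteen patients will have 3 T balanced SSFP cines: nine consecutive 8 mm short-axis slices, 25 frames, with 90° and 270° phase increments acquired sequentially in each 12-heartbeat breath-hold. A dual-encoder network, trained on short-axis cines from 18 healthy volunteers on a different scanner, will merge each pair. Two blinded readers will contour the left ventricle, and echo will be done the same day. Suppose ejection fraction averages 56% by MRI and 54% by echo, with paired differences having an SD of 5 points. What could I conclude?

Changing the phase increment moves the dark bands and flow artefacts in balanced SSFP, but leaves the anatomy where it is. Both cines come from one breath-hold, so the network gets two views of essentially the same border. Could it still shift that border, having learned from healthy hearts on another scanner? Perhaps slightly, but a consistent shift moves both volumes the same way and partly cancels. With cavity radii of roughly 25 mm in diastole and 17 mm in systole, half a millimetre changes ejection fraction by only about one point. A much larger error should show up against echo, which is independent of the network.

So I'd conclude that the methods agree well on average. MRI reads 2 points higher, with a 95% confidence interval of about −1 to +5, giving no clear evidence of bias. The limits of agreement are roughly −8 to +12 points, loosely estimated from fifteen patients, so an individual near a treatment threshold could be classified differently by the two.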